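Finding no clots in a rat's brain a day after injecting them into its artery, a hasty reader would say that the injection failed. Yet small fibrin clots can arrive, block vessels and be cleared within that day, by an undetermined route. Sampling in the first hours reveals them.

Similarly, dog stem cell cultures examined on day twelve may seem to have made no blood progenitors. These appear around days six to seven and can vanish by day nine. Why they run so early is unknown.

The mechanisms need not match. In each case, the system moves on before the observer arrives.

Exercise

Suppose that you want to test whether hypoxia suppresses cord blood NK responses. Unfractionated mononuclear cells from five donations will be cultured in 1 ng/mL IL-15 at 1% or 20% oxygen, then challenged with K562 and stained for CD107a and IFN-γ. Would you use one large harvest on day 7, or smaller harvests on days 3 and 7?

Solution

A lone final harvest cannot distinguish an effect that never occurred from one that has passed. The difference between oxygen arms corresponds to the clots or progenitors, and day 7 to the overdue sample. You might wrongly declare newborn cells resistant. Here, however, a deficit could also be hidden by a changing control, so the late sample is worth keeping.

Choose two harvests. In ordinary donor PBMCs, both responses are suppressed on day 3. By day 7, degranulation evens out and IFN-γ reverses, probably because normoxic cells lose output as they divide, although hypoxic cells still kill poorly. Cord blood may differ, so treat the first donations as a pilot. Keep the cells unfractionated, add division dye before seeding, and compare IFN-γ at equal division counts, where a reversal caused by proliferation should shrink. Measure K562 death directly on day 7.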